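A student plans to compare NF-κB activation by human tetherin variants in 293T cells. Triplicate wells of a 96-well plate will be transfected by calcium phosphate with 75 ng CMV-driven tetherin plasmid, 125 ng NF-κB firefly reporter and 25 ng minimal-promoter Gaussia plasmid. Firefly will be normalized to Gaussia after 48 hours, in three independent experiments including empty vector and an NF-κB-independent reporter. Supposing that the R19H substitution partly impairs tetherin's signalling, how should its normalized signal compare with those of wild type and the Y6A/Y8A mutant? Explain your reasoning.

The notable detail is that 75 ng of a CMV-driven plasmid per well gives strong expression in 293T cells, and overexpressed tetherin activates NF-κB without any virus, probably by clustering. Could high expression create the differences between variants? Here overexpression is the intended stimulus, and every variant receives the same promoter and DNA dose. Y6A/Y8A also shows how much signal arises from abundant tetherin lacking its signalling motif. If the pathway approached saturation, that would tend to narrow the gap between wild type and a partly impaired variant. The dose may therefore affect the size of the gap, but it is unlikely to alter the order.

The expected ranking is wild type > R19H > Y6A/Y8A.

Wild type should give the strongest induction, because its cytoplasmic tail supports recruitment of TRAF proteins and activation of TAK1 and the IKK complex. Y6A/Y8A removes the two tyrosines needed for efficient signalling, so it should lie at or near the empty-vector level. R19H alters the same tail but retains those tyrosines. Given a partial defect, it should be below wild type and above the double mutant.

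Gaussia normalization corrects for transfection differences, and a flat response from the NF-κB-independent reporter would confirm specificity. The student should average each triplicate, express the ratios as fold induction over empty vector, and compare variants across the three independent experiments.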